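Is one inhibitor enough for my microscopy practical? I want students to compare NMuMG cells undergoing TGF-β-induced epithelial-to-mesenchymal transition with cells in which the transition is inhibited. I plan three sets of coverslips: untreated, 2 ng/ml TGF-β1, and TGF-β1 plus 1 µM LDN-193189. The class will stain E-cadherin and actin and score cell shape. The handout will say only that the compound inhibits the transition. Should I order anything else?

Your plan is fine. In NMuMG cells, 1 µM LDN-193189 on its own inhibits TGF-β-induced epithelial-to-mesenchymal transition, and that is all you are asking of it.

A second compound matters when someone needs TGF-β-induced SMAD1/5 phosphorylation to be gone. In NMuMG and MDA-MB-231 cells, this concentration of LDN-193189 prevents the phosphorylation caused by BMP4, but it only lowers the phosphorylation caused by TGF-β. A person who saw a TGF-β response survive the drug could therefore wrongly decide that SMAD1/5 played no part, even with a perfect BMP4 control. For that question in NMuMG, they should include 0.125 µM SB-431542 too, which at your ligand dose takes away the detectable signal with phospho-SMAD2 largely spared.

Your handout makes no claim that phospho-SMAD1/5 has vanished. The students will be scoring junctions, actin and shape, and the transition is inhibited even though some phosphorylation remains. Prepare the three sets of coverslips as you describe, and run the practical with LDN-193189 alone.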